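Anyone who has centrifuged a cell extract until it is clear might assume that a slowly tumbling fluorescent probe now signals bound protein. Dissolved nucleic acids remain, however, and raise the reading with no target present, probably by making the solution more viscous. More generally, samples can rank high because their conditions favour the readout.

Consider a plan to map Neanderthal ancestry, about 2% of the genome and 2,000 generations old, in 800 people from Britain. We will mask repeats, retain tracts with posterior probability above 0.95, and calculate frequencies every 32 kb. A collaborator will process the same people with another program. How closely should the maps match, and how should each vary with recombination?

Both maps count only what clears an evidence threshold, and evidence is easier to gather in some places than in others. Such counts blend true abundance with ease of detection.

Low recombination corresponds to the viscous extract. It leaves long tracts that clear the threshold readily, while short ones elsewhere go unrecorded. This pulls the ancestry–recombination correlation downward, against the positive trend from selection, and could suggest that Neanderthal DNA was favoured. The analogy gives a direction, but cannot say how far each program will be affected.

For these maps, expect weak agreement at tens to hundreds of kilobases, despite the shared individuals, and good agreement only above several megabases. Expect positive broad-scale correlations with recombination. Fine-scale ones may be negative, depending on program and threshold, probably because of detection bias. A biochemist can calibrate in target-free extract, but we lack known true ancestry. Instead, recompute both maps with lower thresholds and mean posteriors, separate the scales with a maximal overlap Haar wavelet transform, and correlate the maps with each other. Interpret their relationship to recombination only at scales where they agree and the result survives these changes.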